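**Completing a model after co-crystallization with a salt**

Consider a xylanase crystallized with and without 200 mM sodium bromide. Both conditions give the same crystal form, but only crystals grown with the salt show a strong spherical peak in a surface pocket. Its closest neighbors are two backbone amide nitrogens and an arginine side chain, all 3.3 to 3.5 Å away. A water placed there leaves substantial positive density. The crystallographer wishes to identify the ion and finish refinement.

The natural reading is that the peak is bromide, and a routine measurement at the bromine edge is enough to confirm it.

There are sites for which checking only the added element is unsafe. When histidines and carboxylates surround a peak at a little over 2 Å, they form a transition metal site. Traces of zinc can then compete with a weaker binder such as manganese, even if the site fills only when the manganese salt is supplied. In that case, the edges of zinc and any other metal seen by fluorescence must also be measured.

The contacts in this pocket remove that concern. Amide and arginine groups at 3.3 to 3.5 Å are donating hydrogen bonds to an anion. Nothing is suitably placed to coordinate zinc, so the ordinary procedure applies.

First, scan the bromine edge near 13.47 keV to choose the collection energies. The scan includes bromide in the surrounding liquid and therefore does not locate the ion.

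Second, collect low-dose anomalous data from one crystal below and above the edge, at about 13.40 and 13.50 keV.

Third, calculate both anomalous difference maps with the same phases and resolution limit, and check that the datasets are of similar quality. Bromine's f″ rises from about 0.5 to nearly 4 electrons, so the pocket's peak should be weak in the first map and strong in the second.

Fourth, replace the water with bromide and refine its occupancy and B-factor, using scattering factors appropriate to the energy. Partial occupancy is normal for surface halides and does not imply a second heavy element.

Finally, inspect the difference map and the refined contacts. If the signal rises across the edge and the density is explained, report bromide with an approximate occupancy and complete the model.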